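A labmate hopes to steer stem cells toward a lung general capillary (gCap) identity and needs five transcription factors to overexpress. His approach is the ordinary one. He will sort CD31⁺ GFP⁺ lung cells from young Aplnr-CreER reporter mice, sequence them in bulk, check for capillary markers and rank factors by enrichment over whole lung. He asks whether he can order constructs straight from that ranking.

The ranking could include an arterial or venous factor. In mouse lung, Aplnr-CreER labels mostly gCap cells but also a small population in arteries and veins, which shares capillary transcripts and so escapes his marker check. His input should be reported as gCap-enriched Aplnr-lineage endothelium.

He should try CD157⁻ and Kit-high gating, validating purity and yield. Above all, he should locate the leading candidates in matched reporter sections, distinguishing veins and arteries by anatomy, Slc6a2 and αSMA. He should then order the five highest-ranked factors that are expressed in labeled capillaries.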